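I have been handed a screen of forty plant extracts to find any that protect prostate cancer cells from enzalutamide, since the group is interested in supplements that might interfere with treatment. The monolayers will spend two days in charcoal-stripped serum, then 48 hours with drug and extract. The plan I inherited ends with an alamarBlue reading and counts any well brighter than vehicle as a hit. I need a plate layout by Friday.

What would make a well brighter? It could hold more cells, or each cell could reduce more dye. In androgen-deprived prostate monolayers, 48 hours of enzalutamide or abiraterone acetate can push fluorescence up with dose while DNA and ATP hold level or slip. My drug-only wells might therefore qualify as hits without gaining a cell.

I will have to call hits on DNA content, comparing drug plus extract with drug alone. That means matched wells for DNA, ATP and alamarBlue in every condition, read within their linear ranges, with stripped-serum vehicle as the baseline. I still want cell-free blanks, because extracts may reduce the dye directly, but those cannot reveal a change inside living cells.

After subtracting blanks, I will express each readout as a fraction of vehicle and calculate R = relative fluorescence / relative DNA. If R stays above one in independent runs, I will record increased reducing activity per unit DNA.

The enzalutamide evidence rests on one line in one laboratory, so I will pilot the drug alone before spending any extract.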